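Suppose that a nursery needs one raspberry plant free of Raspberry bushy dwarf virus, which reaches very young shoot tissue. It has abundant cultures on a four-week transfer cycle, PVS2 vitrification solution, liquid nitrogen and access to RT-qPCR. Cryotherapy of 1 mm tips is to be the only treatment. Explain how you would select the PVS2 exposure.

Success depends on separating two adjacent, similar populations of cells by killing one. A protective step adjusted for maximum recovery is likely to blur that separation, because recovery counts survivors regardless of what they carry. In these tips, the best exposure for regrowth would probably preserve infected cells around the meristem, and the nursery would spend months raising infected canes.

This argument does not say which way to move. Limited experience with Potato virus S favors extreme lengthening: some potato plants emerge clean when exposure leaves only 3–5% of frozen tips regrowing. Neither brief exposure, moderate excess nor a long treatment without freezing achieves this. Solution stress may combine with freezing to kill the last infected cells, but that is unproven, and raspberry may not respond alike.

I would therefore run a series well past the regrowth optimum in 15-minute steps, since regrowth can collapse within one step. I would freeze all groups, score organized shoots rather than living tissue, and treat several hundred tips at the long exposure leaving a few percent. Whether it works would be settled by testing each regenerant at three months and each negative again after three months in a greenhouse.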